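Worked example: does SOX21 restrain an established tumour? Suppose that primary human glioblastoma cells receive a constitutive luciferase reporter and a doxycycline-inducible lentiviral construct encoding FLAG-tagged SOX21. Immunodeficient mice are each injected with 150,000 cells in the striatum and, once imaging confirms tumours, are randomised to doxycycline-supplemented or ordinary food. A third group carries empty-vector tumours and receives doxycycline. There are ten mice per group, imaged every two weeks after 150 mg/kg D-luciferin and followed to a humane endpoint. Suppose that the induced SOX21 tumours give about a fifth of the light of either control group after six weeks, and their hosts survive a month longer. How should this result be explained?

Inducing SOX21 restrains the growth of these established tumours, and the smaller tumour burden lets the mice live longer.

The timing supports this reading. Tumours were confirmed before randomisation and induction, so the difference cannot be attributed to poorer engraftment. Mice on ordinary food carry the same engineered cells, which accounts for the construct and its integration. The empty-vector group receives doxycycline, which accounts for effects of the drug or diet on tumour growth. Only the combination of construct and inducer gives the benefit.

Light is an indirect measure of viable tumour, so one might ask whether SOX21 merely dims the reporter. Dimming alone would not give the animals an extra month of life. Survival is independent of luciferase, and it agrees with the imaging.

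The fivefold lower signal therefore indicates substantially less viable tumour at six weeks, although it need not mean that tumours shrank from their starting size. Whether SOX21 acts by slowing division, promoting differentiation or increasing cell death is a separate question for analysis of the tissue.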